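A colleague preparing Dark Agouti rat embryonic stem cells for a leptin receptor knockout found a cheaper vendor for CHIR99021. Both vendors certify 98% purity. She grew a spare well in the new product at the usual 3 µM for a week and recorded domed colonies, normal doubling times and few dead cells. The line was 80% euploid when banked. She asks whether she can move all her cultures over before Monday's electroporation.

Keep the working stock in the old product until the new one passes a karyotype comparison. Changing CHIR99021 supplier can double aneuploidy or worse in rat ES cells within about three passages, despite matching purity labels and normal growth. Her healthy well therefore settles little. How often suppliers differ is unknown, so she should divide one karyotyped vial between both products, passage at least three times, and score about 55 G-banded metaphases each, blind. She can switch if euploidy meets her injection threshold and the difference's 95% confidence interval excludes an unacceptable drop.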